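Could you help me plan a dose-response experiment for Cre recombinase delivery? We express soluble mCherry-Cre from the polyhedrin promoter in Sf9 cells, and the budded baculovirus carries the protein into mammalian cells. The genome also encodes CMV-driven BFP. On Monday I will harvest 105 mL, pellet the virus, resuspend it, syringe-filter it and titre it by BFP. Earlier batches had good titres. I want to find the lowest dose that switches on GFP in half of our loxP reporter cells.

Move the filtration ahead of the pelleting before you choose any doses. Your Cre sits free between the nucleocapsid and envelope, and filtering concentrated virus can severely reduce delivery of such protein while barely changing the titre. Your curve could then overstate the dose needed, with no warning from BFP. Shearing of the envelope is the likely cause, though this is unproven, and there is no established factor to correct for the loss.

1. Clarify the harvest at 4,000 × g for 10 minutes and pass the dilute supernatant through 0.45 µm PVDF. This may cost some cargo, but yields stocks that deliver well.
2. Working aseptically from here, pellet in sterile tubes at 80,000 × g for 90 minutes.
3. Gently resuspend each 35 mL portion's pellet in 1 mL of ice-cold sterile PBS, pH 7.4, and aliquot unfiltered.
4. Culture a sample and remake the batch if it is contaminated. Store at 4 °C for up to two weeks, or at −80 °C with 5% glycerol, rechecking delivery after thawing.
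5. Spin serial dilutions onto HEK293T cells at 600 × g for 30 minutes. By flow cytometry, read mCherry at 4–8 hours and BFP in parallel wells at 24 hours.
6. Calculate transducing units per mL as 0.1 × cell number ÷ mL of stock giving 10% BFP-positive cells.
7. Apply a twofold dose series to your loxP line, including untreated wells. Once GFP has developed, interpolate the dose giving 50% positive cells.

Report that dose alongside the early mCherry signal, and recalibrate for each batch, since equal titres need not carry equal amounts of Cre. Before adding any handling step, compare treated and untreated halves of one stock at equal, non-saturating transducing units per cell. Weaker mCherry with unchanged BFP means the step costs you cargo.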